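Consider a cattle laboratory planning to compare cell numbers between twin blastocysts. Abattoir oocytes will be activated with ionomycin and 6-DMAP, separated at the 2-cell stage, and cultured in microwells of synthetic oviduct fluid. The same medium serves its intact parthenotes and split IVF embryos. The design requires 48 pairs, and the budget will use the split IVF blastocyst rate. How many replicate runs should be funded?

The experimental embryos receive two treatments, while the supporting experience covers them only singly. Such experience leaves any interaction unmeasured: conditions that suffice for either treatment may fall short when the two coincide.

In this case the untested pairing is artificial activation with blastomere separation. If it does badly in the house medium, the budget will overstate yield, and each run may give too few pairs to serve as a replicate.

There is a precedent in the mouse. Split parthenotes can largely fail in KSOM(aa), although intact parthenotes and split fertilized embryos reach blastocyst in it. Commercial single-step human IVF media are the recommended starting point there. With the cause unknown, this justifies a check in cattle but predicts neither failure nor the best medium.

The laboratory should therefore allot about 25 split parthenotes each to its own medium and to a candidate such as SAGE 1-Step, sharing activation batches between them. It should then fund runs using the lower confidence bound for pairs giving two blastocysts in the chosen medium, with allowance for handling losses.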